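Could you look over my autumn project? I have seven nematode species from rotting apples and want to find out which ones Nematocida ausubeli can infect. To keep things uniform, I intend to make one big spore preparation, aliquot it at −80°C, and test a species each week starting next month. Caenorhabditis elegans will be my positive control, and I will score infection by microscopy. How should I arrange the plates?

Change the spore supply and the control first. Month-old frozen N. ausubeli can give essentially complete infection of C. elegans and none in Oscheius tipulae, a marginal host for fresh spores. Weakening in storage is the likely cause, though differences between assays could also account for it. Either way, your control could pass while you overlook a host.

1. Maintain live infected cultures, and have uninfected L4 larvae or young adults of all seven species ready on purification day.
2. Count and plate the spores within two hours of extraction, giving 5 million in 100 µl of water to each 6 cm plate of 20 animals.
3. Test two strains per species, each in duplicate, because strains can differ sharply.
4. With every preparation, include spore-free plates, C. elegans and a known susceptible O. tipulae strain.
5. Look for meronts and spores after 72 hours at 23°C, and revisit negatives at 120 hours.

Report “no infection detected under these conditions” only from fresh preparations that infect both control hosts.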